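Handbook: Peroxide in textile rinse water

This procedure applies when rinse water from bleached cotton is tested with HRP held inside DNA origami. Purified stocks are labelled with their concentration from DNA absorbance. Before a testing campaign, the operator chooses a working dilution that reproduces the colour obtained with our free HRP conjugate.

Most people would match molarities, but DNA concentration does not establish activity.

1. Assume neither loss nor gain, because results conflict for untested reasons. Tubes with four capture strands can be fivefold weaker with oPD and weaker still with TMB (pH 5, occupancy unknown). Well-loaded closed cages can approach tenfold higher turnover (ABTS, pH 7.5).
2. Measure both reagents' blank-corrected initial rates with our buffer and substrate, because conditions matter.
3. Multiply the usual concentration by (free rate per mole)/(origami rate per mole). This already covers empty structures.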